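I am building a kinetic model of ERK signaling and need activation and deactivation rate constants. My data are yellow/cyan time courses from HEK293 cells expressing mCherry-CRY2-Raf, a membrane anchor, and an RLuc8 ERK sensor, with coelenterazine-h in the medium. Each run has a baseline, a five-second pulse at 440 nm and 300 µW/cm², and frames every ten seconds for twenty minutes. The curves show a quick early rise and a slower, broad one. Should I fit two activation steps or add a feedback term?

Each point on your curves begins with RLuc8 oxidizing coelenterazine-h, with some energy emerging as cyan light and some passing to the yellow acceptor. The ratio tracks ERK only while nothing else alters that balance. Light near 440 nm can alter it by suppressing emission, especially cyan, for up to about two minutes. Your pulse delivers 1.5 mJ/cm², which is enough to matter.

What you recorded may therefore be R(t) × [1 − y(t)]/[1 − c(t)], where R is the undisturbed ratio and y and c are the fractional yellow and cyan losses. Either model would assign the reporter's recovery to ERK kinetics. Because your rate constants depend on the early frames, collect new curves before choosing.

1. Most importantly, replace the stimulus with a single 100 ms pulse at 490 nm, filtered to reject light near 440 nm. Around 55 µW/cm² can activate CRY2 while leaving the reporter undisturbed.
2. Use only mCherry for focusing and field selection, so that time zero really marks the first activation.
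3. Vary the product of irradiance and duration, and adopt the smallest dose giving reliable membrane recruitment of the red tag.
4. Apply this pulse to sensor-expressing cells that lack CRY2, with substrate added, and confirm a level ratio. Try your old pulse on them too. Dark controls cannot answer this question.
5. Examine the two channels before fitting. An immediate cyan dip with recovery inside two minutes is a warning, but increased transfer also reduces cyan, so judge it against step 4.

If you must use the 440 nm runs, exclude the whole recovery period seen in the control and accept that fast rates may be undetermined. Minimize the dose in any further such runs.

The 490 nm setting has limited support, from HeLa cells, and needs checking in your line and with any new luciferase, substrate, or photoreceptor. Add a second activation step only if the clean curves require it.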